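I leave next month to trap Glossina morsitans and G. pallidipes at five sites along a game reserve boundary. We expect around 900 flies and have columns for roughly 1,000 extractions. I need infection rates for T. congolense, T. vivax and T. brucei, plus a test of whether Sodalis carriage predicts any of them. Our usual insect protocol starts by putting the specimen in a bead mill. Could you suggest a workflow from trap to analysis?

Take off the head with its proboscis and use only that for DNA. Milling the abdomen brings in trypanosomes that the fly simply ate. Their DNA is reportedly gone from heads within 24 hours, but can be amplified from abdomens for up to eight days, long enough to cover two or three meals. The false signal could rival the prevalence you hope to measure.

One head extract serves all four of your targets. Even T. brucei, whose life cycle points you towards the midgut and salivary glands, appears in heads far more often than gland dissections would lead you to expect.

1. At the trap, drop flies into 95% ethanol to protect the wings. Record site, species and sex, and age each fly by wing fray.
2. Use an unused blade for every decapitation, and keep the body in its own labelled tube.
3. Chill the head tube in liquid nitrogen, grind the tissue, and recover the DNA from a column in about 60 µL.
4. Screen for trypanosomes with ITS1 PCR and for Sodalis with its chromosomal haemolysin gene.
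5. Confirm that negative samples contain amplifiable tsetse DNA, and sequence a selection of positives. Where Sodalis seems absent, use qPCR, because conventional PCR misses low densities.
6. Spend your spare columns on matching abdomens. The timings come from one group's early work, and more sensitive assays may see residue for longer. An abdomen-only positive could be a meal or an immature infection.
7. Fit a separate logistic regression for each trypanosome, using Sodalis, sex, age and a single factor combining site and fly species. Sodalis varies enormously between populations, so pooling can manufacture an association. Reserve interactions for species with many positives.

Present the rates as proxies for infection, with sensitivity against dissection still unestablished. They may include very recent meals, omit infections restricted to the midgut, and do not demonstrate transmissibility. Dissect fresh flies if you need to know about midgut establishment or maturity.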